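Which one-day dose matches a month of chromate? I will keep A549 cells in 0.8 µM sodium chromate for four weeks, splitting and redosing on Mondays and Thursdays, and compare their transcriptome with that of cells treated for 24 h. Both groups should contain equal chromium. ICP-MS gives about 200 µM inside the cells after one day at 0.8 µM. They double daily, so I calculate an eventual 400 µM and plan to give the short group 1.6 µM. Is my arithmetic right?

Your 400 µM is an extrapolation that assumes uptake per cell never changes. In repeatedly passaged A549 cells, chromium can settle near one third of the first day's value, even with redosing and reduced growth. Your match could therefore be near 0.3 µM.

The evidence is limited, so run the long exposure for two weeks first, measuring weekly to confirm a plateau. Subtract untreated background from both burdens, then calculate 0.8 µM × chronic burden / 24 h burden. Test doses around that estimate at the same harvest density, and interpolate.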